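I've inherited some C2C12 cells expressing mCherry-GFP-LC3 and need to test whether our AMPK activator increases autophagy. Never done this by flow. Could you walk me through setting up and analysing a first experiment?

Compare GFP, mCherry and their ratio in live cells with and without your activator. Lysosomal acid quenches GFP before mCherry is degraded, so more flux usually raises mCherry/GFP.

- Seed about 25,000 myoblasts per well in 12-well plates the day before. Keep them below 70% confluence to avoid differentiation.
- Treat triplicate wells in fresh medium with vehicle or three doses around the activator's cellular EC50, for 6 and 24 hours.
- Use 250 nM Torin 1 as your positive control. For the 6 hour set, also run each treatment with 100 nM bafilomycin A1, which should block the rise.
- Trypsinise, resuspend in cold PBS with 2% serum and DAPI, and run within an hour. Don't fix, as that can restore quenched GFP.
- Read GFP with the 488 nm laser and a 530/30 filter, and mCherry with 561 nm and 610/20. Use parental cells for background and single-colour controls for compensation.
- Collect 10,000 live, single, reporter-positive cells, keeping settings constant.

Create a per-cell mCherry/GFP parameter and normalise each well's median to vehicle. Look for a dose-dependent rise that bafilomycin prevents, across three independent experiments.

At 6 hours, mCherry can fall almost as much as GFP, hiding flux in the ratio. This may not apply to your cells, so check each channel against vehicle. If both fall, score GFP loss (autolysosome formation) and mCherry loss (degradation) separately, correcting each against identically treated cells expressing mCherry-GFP without LC3. If Torin moves neither channel, troubleshoot the inherited cells first.

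Lyse sister wells too, since phospho-ACC (Ser79) will confirm AMPK activation, and LC3-II with and without bafilomycin gives an independent check on flux.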